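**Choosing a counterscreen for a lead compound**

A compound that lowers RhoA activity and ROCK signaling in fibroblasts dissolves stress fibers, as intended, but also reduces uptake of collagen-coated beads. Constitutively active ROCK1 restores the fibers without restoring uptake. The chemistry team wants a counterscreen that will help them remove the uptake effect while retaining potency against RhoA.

First knock down ROCK1 and ROCK2 separately, verify that each knockdown spares the other protein, and measure fibers and bead uptake side by side. Deplete both if neither has an effect alone. RhoA activates both kinases, so supplying ROCK1 leaves any ROCK2-specific function unrepaired. If uptake is such a function, the chemists would be trying to remove a consequence of the very activity they want to keep.

Confirm that both isoforms are present and suppressed, since this concern otherwise disappears. Test two unrelated inhibitors of both ROCKs without the lead. Deplete their shared activator, RhoA, with and without compound, looking for reduced uptake and little further drug effect. RhoA has other effectors, so interpret this alongside the knockdowns.

If the results point to ROCK2, treat the effect as probably on-target, check it by rescue with active ROCK2, and consider pursuing ROCK1 selectivity instead. Look beyond ROCK if verified inhibition of both spares uptake or restoring both fails. Build the off-target counterscreen once RhoA loss also fails to explain the effect.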